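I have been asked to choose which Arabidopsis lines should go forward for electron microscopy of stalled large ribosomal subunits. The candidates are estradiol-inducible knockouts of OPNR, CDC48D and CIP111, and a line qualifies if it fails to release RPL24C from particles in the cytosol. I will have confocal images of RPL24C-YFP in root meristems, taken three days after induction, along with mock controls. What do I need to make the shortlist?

A shortlist based on rising cytosolic RPL24C-YFP would wrongly drop all three lines. That fusion starts about as bright in the cytosol as in the nucleolus, and each of these knockouts lowers its cytosolic signal. Yet native RPL24C builds up in cytosolic 60S fractions from CDC48D or OAP1 knockout callus.

So I need YFP-NOG1-1 in the lines, since it is normally nuclear and gains cytosolic signal after these knockouts. BUD20-YFP would also do. I will give five-day-old seedlings 5 µM β-estradiol, wait three days, and confirm loss of each target. Then I will image several induced and age-matched mock roots at fixed settings, subtract background, and look for a cytosolic gain beyond the scatter among controls.

That is only indirect evidence, as the idea that NOG1-1 must wait for RPL24C to leave comes from yeast. Before booking the electron microscope, I want mass spectrometry of cytosolic 60S fractions from callus six days after induction. I will shortlist on the NOG1-1 gain and give priority to lines with more co-sedimenting RPL24C than wild type.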